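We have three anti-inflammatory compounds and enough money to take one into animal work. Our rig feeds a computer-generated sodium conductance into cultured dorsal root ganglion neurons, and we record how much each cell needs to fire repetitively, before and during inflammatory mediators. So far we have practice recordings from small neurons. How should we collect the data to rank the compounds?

Let g* be the minimum conductance per capacitance giving repetitive spikes at rheobase, which you remeasure in each condition. Mediators drive cells towards a similar low endpoint, so Δ = g*(before) − g*(during) depends largely on the starting value. Small neurons start near that endpoint, leaving little to block. Therefore use somata above 30 µm, where g* roughly halves. Evidence is limited, so pilot this with vehicle. Since g* can reach zero, keep zeros and avoid logarithms. Rank compounds by the fraction blocked, 1 − mean Δ(drug)/mean Δ(vehicle), with confidence intervals, accounting for baseline.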